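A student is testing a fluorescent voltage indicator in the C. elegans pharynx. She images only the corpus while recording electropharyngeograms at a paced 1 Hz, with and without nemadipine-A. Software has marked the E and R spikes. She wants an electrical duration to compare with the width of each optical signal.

**When can E-to-R mislead?**
It can mislead in claims about whole pumps, because the terminal bulb repolarizes later, at r. Nemadipine-A can lengthen paced wild-type pumps in a way that takes E-to-r or grinder video to reveal. Labs' findings vary, so check such claims directly.

**Does that affect her comparison?**
It does not, because her optical signal comes only from the corpus, whose repolarization R marks.

**What should she calculate?**
She should take t(R) − t(E) as usual and compare it with the optical width of the same pump.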